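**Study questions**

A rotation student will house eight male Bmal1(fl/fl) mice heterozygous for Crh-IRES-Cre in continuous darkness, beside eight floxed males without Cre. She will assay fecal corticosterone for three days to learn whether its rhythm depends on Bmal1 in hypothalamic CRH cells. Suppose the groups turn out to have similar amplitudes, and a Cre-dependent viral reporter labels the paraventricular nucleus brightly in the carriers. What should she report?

**1. Can she call Bmal1 dispensable?**
No. One Cre copy activates viral reporters yet leaves BMAL1 in these neurons. Two copies remove it and blunt the hormone rhythm in darkness.

**2. What should she check?**
Since laboratories get differing results, she should co-stain CRH and BMAL1 in her own floxed males carrying zero, one and two copies, all perfused at the same circadian time.

**3. What does she do next?**
If one copy deletes well, she keeps her design. If only two do, she repeats with homozygotes, including homozygous Cre-only controls for knock-in side effects. If neither deletes, or those controls are abnormal, she changes strategy.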